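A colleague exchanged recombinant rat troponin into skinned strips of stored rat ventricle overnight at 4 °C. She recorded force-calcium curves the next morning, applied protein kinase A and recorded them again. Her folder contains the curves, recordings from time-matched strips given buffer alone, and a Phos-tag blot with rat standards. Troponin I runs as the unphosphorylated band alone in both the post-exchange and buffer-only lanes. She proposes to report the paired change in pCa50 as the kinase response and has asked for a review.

Go ahead with the paired analysis, using the morning curves as the baseline.

An exchanged preparation sometimes starts with much more phosphate than intended. This can happen when freshly skinned muscle sits overnight with ATP, probably because retained kinases act on the incoming troponin while the remaining native protein contributes phosphate of its own. That background can mask an added kinase's effect, and it calls for lambda phosphatase just before measurement. Here, however, troponin I was unphosphorylated when sampled after the exchange, and it stayed that way in the buffer controls. She already has the starting state she needs. A phosphatase step would add handling and strip other myofilament proteins for no benefit.

The analysis can proceed as usual.

1. Subtract passive force from each activation, and normalize each curve to its own maximal active force.
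2. Fit the Hill equation to each curve separately, using relative force = 1/(1 + 10^(n × (pCa − pCa50))), where n is the Hill coefficient.
3. Confirm that both curves from a strip were recorded at the same sarcomere length and temperature, and inspect maximal force for rundown.
4. Subtract each strip's initial pCa50 from its value after kinase treatment. A negative difference means that calcium sensitivity fell.
5. Calculate the same difference for the buffer controls and compare the groups, so that drift is not credited to the enzyme. Account for strips that came from the same heart.
6. Confirm phosphate incorporation by blotting the kinase-treated strips. From the intensities of the bands carrying zero, one and two phosphates, calculate mol Pi/mol as (1P + 2 × 2P)/(0P + 1P + 2P).

She should report the shift with its confidence interval and show the baseline blot beside it. Protein kinase A has several myofilament targets, so the shift describes the response of the whole preparation.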